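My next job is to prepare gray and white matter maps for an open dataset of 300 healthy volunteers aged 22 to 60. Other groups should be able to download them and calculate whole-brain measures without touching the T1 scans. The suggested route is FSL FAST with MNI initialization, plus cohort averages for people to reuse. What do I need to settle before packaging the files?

Whatever I release, others will inherit. MNI-initialized FAST matches hand labels less well than FAST with no priors, and anyone reusing my averages as priors would pick up some of that error.

So I should begin without priors, align the resulting maps within ten-year age groups, and average each tissue. Then I can register those priors to each volunteer and rerun with `-A`, `-a` and `-P`, keeping them active to the end. That adds accuracy for gray matter, though not clearly for white. I will publish the rerun maps alongside the prior-free averages.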